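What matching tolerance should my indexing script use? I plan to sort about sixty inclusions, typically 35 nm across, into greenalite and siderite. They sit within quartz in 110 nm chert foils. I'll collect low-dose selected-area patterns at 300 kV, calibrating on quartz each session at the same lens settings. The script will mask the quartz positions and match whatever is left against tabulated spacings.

Most people would ask about camera-length error, but your calibration takes care of that. Look instead at the assumption that a mixed signal is simply the sum of its parts. With stacked crystals it fails, since a beam leaving one becomes an incident beam for the next. Your mask will leave spots at sums and differences of the mineral and quartz reciprocal vectors. A tight tolerance will then reject good grains, and a loose one will admit chance matches.

Fix this at the microscope. At your voltage, quartz becomes amorphous ahead of both minerals, a practical observation with no established explanation. Keep a moderately spread beam on the whole selected area until the quartz spots give way to a halo near 4 Å. Their double diffraction goes with them. Repeat if tilting brings in crystalline quartz.

Feed the script only those patterns, and base its tolerance on your calibration scatter. Check angles too. For siderite, use 3.59, 2.79, 2.35 and 1.73 Å. For greenalite, require an edge-on pattern with both 7.2 Å and the superlattice near 23 Å.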